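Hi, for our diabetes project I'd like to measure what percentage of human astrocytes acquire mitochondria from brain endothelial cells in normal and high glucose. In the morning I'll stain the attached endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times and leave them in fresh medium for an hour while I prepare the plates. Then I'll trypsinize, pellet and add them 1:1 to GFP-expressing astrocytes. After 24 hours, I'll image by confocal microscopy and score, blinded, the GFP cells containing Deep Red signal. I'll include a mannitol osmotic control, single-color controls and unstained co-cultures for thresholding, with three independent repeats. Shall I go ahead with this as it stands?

We want to count transferred mitochondria, but what we will see is Deep Red, so we need the dye to stay with the organelles it first labels. It accumulates in endothelial mitochondria according to membrane potential, and some reacts with protein thiols. The rest remains able to leave. Three rinses, an hour in fresh medium and pelleting will remove most extracellular dye, but they will not empty that intracellular reservoir.

Now we put those cells beside an equal number of astrocytes for 24 hours. Dye that escapes, through the medium or at cell contacts, meets unstained, polarized mitochondria that concentrate it. We can then get a GFP cell with convincing red mitochondria although no organelle has moved. Confocal sections can distinguish signal inside an astrocyte from an overlying endothelial process, but this signal really would be inside.

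Do our controls catch it? Single-color samples deal with bleed-through, unstained co-cultures with autofluorescence, and mannitol with osmolarity. Blinding prevents scoring bias. None separates dye transfer from mitochondrial transfer. We cannot expect the error to cancel between conditions either, since high glucose can change membrane potential, and hence both donor release and astrocyte uptake. Conditioned medium from stained donors could expose leakage, but a negative result would not exclude dye passing between touching cells.

So we should change the label before starting, as the risk of inflating the percentage and creating a false glucose effect is high. We should express a matrix-targeted fluorescent protein, such as mito-mCherry, in the endothelial cells and keep the rest of the design, scoring red organelles enclosed within the GFP volume in z-stacks. We should use stably expressing donors, passaged after transduction, so that leftover vector cannot label the astrocytes directly.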